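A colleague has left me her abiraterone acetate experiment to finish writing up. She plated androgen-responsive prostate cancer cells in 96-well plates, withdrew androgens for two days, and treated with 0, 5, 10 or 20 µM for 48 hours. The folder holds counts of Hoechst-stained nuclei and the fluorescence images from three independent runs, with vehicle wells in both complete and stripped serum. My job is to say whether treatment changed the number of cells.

The drug and schedule make me stop and check what was measured. In androgen-deprived monolayers, two days of abiraterone acetate can push an alamarBlue signal above vehicle without adding any cells, apparently because each cell reduces more dye. If these were resazurin readings, I would need DNA or counts before saying anything about cell number.

But she counted nuclei. The fluorescence in her images only serves to locate them, and a nucleus counts once however much reducing activity its cell has. I can analyse these data in the normal way, with no additional assay.

First, I will look through images from each dose to confirm that the software separated neighbouring nuclei and ignored debris. I will also check that the same area was sampled in every well.

Second, I will total the counts for each well and average the replicate wells within each run.

Third, I will divide each treated mean by the stripped-serum vehicle mean from that run. Androgen withdrawal slows growth by itself, so using the complete-serum wells as the reference would credit the drug with the effect of the medium. I will show those wells separately.

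Fourth, I will calculate the percentage change as 100 × (treated count / vehicle count − 1) and plot it against dose, showing all three runs. For confidence intervals, my sample size is three, because wells on one plate are technical replicates.

Finally, I will report what the counts show. A higher count means more attached cells, a lower count means fewer, and a flat curve means that no change was detected over 48 hours. I will describe any decrease as a lower cell number, since attributing it to death would take a dedicated assay.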